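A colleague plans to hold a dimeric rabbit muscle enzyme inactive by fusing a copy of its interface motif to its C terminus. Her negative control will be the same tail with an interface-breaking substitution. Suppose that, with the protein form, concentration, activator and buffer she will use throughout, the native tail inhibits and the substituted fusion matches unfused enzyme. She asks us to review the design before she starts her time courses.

Such controls can fail. F404D disrupts caspase-9's dimer interface, yet a tethered motif carrying it completely inhibits full-length uncleavable caspase-9 on Apaf-1 apoptosomes. The remedy there is a scrambled tail with the native composition and the same linker, which leaves activity intact.

What qualifies any control is matching unfused protein in the exact assay where the native tail inhibits. Hers already does that, with the same protein form, concentration, activator and buffer. She should keep her point mutant and start the time courses.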